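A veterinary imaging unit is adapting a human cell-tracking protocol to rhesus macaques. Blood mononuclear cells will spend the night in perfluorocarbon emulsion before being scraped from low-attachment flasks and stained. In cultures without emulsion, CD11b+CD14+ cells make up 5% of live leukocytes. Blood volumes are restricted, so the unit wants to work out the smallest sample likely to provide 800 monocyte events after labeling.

Suppose an unlabeled harvest contains T cells, of which a fraction b are monocytes. Labeling may leave some monocytes stuck to plastic and may dim CD14 on others, although neither mechanism is established. Let a be their relative recovery and d the fraction still recognized. With r = ad, the gate contains Tbr cells.

If other cells are recovered as before, the observed frequency is

f = br / (1 − b + ba).

Because b is small, f is approximately br. Collecting K monocytes therefore takes N = K / (br) live events.

Ordinary planning assumes r = 1. Yet in human PBMC, r can be near 0.1 despite scraping, beyond even a fourfold margin. Neither a nor d requires cell death, so viability can look normal.

Taking a cautious r = 0.05 gives N = 800 / (0.05 × 0.05) = 320,000. Divide by viability and by staining and gating retention to obtain the cells to stain.

The human evidence is thin and may not transfer to macaques. Measure r and absolute monocyte yields in paired cultures from several animals, then plan slightly below the lowest ratio.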